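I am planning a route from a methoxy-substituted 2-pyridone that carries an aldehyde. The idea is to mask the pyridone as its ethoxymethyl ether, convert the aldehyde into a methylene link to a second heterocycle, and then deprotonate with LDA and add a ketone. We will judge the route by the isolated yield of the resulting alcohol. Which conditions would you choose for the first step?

Start with diisopropylethylamine (DIPEA) in DMF, without silver. The customary choice for O-alkylation, silver carbonate in benzene, gives only the N-isomer when chloromethyl ethyl ether reacts with 4-formyl-3,6-dimethoxy-2-pyridone. The cost comes later, because the N-protected, quinoline-linked derivative fails in the LDA-mediated ketone addition, while its O-isomer couples. DIPEA in DMF favours oxygen by about 4:1.

Those preferences are established only for that aldehyde and its derivatives, so begin with a small portion of yours.

1. Dissolve it in DMF at about 0.3 M.
2. In a fume hood, add 2 equivalents of DIPEA, then 3 equivalents of chloromethyl ethyl ether, treating the latter as a volatile carcinogen.
3. Stir for 3 hours at room temperature, work up, and separate on silica, starting with 9:1 hexanes/ethyl acetate.
4. Look for the O-ether's acetal carbon near 91 ppm by carbon NMR. The N-isomer's corresponding signal is expected around 71–78 ppm.

Once you have identified the O-ether, scale up and take only that isomer towards the lithiation.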